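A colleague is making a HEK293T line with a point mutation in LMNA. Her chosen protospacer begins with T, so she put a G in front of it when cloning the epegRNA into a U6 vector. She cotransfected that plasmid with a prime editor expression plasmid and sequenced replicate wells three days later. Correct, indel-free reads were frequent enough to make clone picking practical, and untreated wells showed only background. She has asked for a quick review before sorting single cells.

Her design is reasonable, and she should go ahead. An added 5′ G becomes a concern when editor and epegRNA arrive as preassembled complexes in virus-like particles. There the dose is small and short-lived, guide tends to be limiting, and a 21-nucleotide spacer can reduce editing severalfold at some targets. In that setting one keeps the spacer at 20 nucleotides, with either its native first base or a G substituted for it.

She transfected plasmids, however, so her cells keep making both components for days. An added G is often tolerated under sustained expression, and her own sequencing shows that this guide works well enough for the job. Recloning the spacer would only delay her.

She can use correctly edited, indel-free reads divided by all aligned reads to judge how many clones to screen. That figure is an allele frequency, so she should allow extra clones if she needs every copy changed. She should then sort, expand and genotype as usual, keeping a few unedited clones from the same transfection as controls.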